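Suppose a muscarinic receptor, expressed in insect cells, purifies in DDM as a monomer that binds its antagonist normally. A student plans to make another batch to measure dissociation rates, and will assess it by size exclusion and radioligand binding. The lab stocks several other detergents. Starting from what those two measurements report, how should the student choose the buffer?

Size exclusion reports the amount of monomer, M. Binding in that pool reports its active fraction, f. Usable receptor is therefore M × f, and a detergent fails if either factor approaches zero.

For MT1 from Pichia, Fos-choline-14 sacrifices f and CHAPS sacrifices M. Fos-choline-14 with just 0.1% CHAPS retains some of both, which justifies mixing them.

Here, DDM already gives monomers that bind, so neither factor needs rescuing. The student should purify in DDM as before, confirm binding in the monomer peak, and proceed to the dissociation measurements.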